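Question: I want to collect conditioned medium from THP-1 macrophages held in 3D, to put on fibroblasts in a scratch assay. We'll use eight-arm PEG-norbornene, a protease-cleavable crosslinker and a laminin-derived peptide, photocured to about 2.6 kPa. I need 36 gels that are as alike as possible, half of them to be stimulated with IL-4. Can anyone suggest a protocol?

Best answer: Your job includes both a change of cell type and a step that the cells have to survive. Whenever those occur together their order can matter, because hardiness at one stage is no guarantee of hardiness at the next. A uniform suspension only gives you uniform cultures if it stays alive.

It would be tempting to make one flask of macrophages and share it among all 36 gels. However, THP-1 cells differentiated on plastic can lose much of their viability in a photopolymerization that monocytes take well, possibly through greater vulnerability to free radicals. You'd then be treating fibroblasts with the leakage from dead cells, and could miss the effect of IL-4. This doesn't happen in everyone's hands, so include spare gels to check survival.

Cast monocytes and let them differentiate where they sit. Suspend them at 5 million/mL in PBS containing 7 mM norbornene groups, 5 mM crosslinker thiols, 2 mM adhesion peptide and 2 mM LAP. Cure thin 30 µL gels at 365 nm and 10 mW/cm² for two minutes. Incubate each for 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA, then wash at least twice before adding IL-4 in PMA-free medium. Use the spares for live/dead counts on days 1, 3 and 7 and for CD11b and CD68 staining, and match your conditioned media by viable cell number.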